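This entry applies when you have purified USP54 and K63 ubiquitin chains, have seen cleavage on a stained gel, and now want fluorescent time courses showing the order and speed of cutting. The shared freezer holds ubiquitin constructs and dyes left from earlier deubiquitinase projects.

1. Keep tetracysteine/FlAsH chains out of this assay, even if they are ready to use. FlAsH impairs USP54 and makes its rates read low.
2. Put TAMRA–maleimide on a single C-terminal cysteine of the proximal ubiquitin. Marking that end lets you identify the bond cut.
3. Pick the enzyme concentration using unlabeled chains, because they show activity free of dye effects.
4. Run labeled and unlabeled chains side by side and compare by Coomassie before adjusting anything. Adding enzyme to speed up a slow labeled reaction would hide interference.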